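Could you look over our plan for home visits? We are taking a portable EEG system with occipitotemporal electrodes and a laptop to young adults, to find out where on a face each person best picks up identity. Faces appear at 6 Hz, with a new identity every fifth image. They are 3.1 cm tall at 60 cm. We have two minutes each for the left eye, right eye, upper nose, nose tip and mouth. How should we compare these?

Your first instinct may be to see which positions reach significance and call those preferences. However, your faces span only 3°. The identity response will be so faint that only about one person in seven passes everywhere, and noise alone can create patchy results. Nor does shrinking evidently equalize the positions.

Above all, enlarge the faces to at least 7 cm, about 6.7°, where detection flattens out.

Next, choose identity-change harmonics from the group spectrum, skipping multiples of 6 Hz. For each person and position, sum segments centered on them and pool occipitotemporal electrodes. Calculate z = (target amplitude − noise mean)/noise SD from about 20 neighboring bins, dropping the adjacent and two most extreme ones. Require z > 1.64.

Provided most people pass everywhere, flag positions whose baseline-corrected amplitude exceeds the person's median by 2.5 scaled median absolute deviations, and confirm them by recording again.

For shortened visits, fixation just below the nasion is sensible, though not firmly established. Pilot your portable system, since noisier recordings may need longer.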